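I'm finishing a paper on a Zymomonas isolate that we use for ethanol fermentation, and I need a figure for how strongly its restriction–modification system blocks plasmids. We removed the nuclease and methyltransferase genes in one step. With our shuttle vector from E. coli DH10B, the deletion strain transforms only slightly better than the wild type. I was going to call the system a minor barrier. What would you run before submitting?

First, build an endonuclease-only mutant. Your deletion also removed methylation, which can derepress a Type IV nuclease that attacks methylated plasmid. A small net gain could therefore conceal two large, opposing effects. We don't know how widespread this is.

Prepare vector from DH10B, the wild type and the deletion strain, and transform all three Zymomonas strains with each. Your figure is the endonuclease-only mutant's transformants per microgram divided by the wild type's, using unprotected vector, with intervals calculated on logs. Wild-type-derived vector should give roughly one.

Next, see whether the deletion strain strongly prefers its own vector to the wild type's, and whether repassage through DH10B removes that advantage. Also restore the methyltransferase alone while growing competent cells, with an empty-vector control. A repressible second barrier predicts improvement with methylated preparations and none with the strain's own. If so, look for upregulated nucleases by RNA sequencing and delete the candidate.

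Keep "minor barrier" only if the endonuclease-only ratio stays tightly near one with unprotected DNA. If both mutants match across sources, your original comparison stands.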